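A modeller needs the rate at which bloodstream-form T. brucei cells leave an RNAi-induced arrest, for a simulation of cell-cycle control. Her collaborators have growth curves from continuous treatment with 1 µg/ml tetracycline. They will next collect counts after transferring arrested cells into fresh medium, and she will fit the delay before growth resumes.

The delay includes both inducer clearance and cellular recovery. If washing leaves concentration R, decaying at rate k, induction persists for ln(R/T)/k whenever R exceeds the induction threshold T. Excess starting dose could therefore depress her fitted rate.

Minimise R by titrating doxycycline above and below 300 pg/ml in tetracycline-free medium, choosing the lowest dose that always matches full arrest. Although potent, it washes out sufficiently at that level. Tetracycline needs roughly 2 ng/ml and reportedly varies more. These figures rest on one line, so titrate each clone before collecting data.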